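Picture an X-ray map with two peaks where you expected three fluorine atoms. Over weeks in ethanol and water, an aromatic trifluoromethyl group can turn into a carboxylic acid, so the crystal you finally collect contains a different compound. You thought of those weeks as purification, but they were also reaction time. That is the general point: whatever we call a step, substances left together may continue to react.

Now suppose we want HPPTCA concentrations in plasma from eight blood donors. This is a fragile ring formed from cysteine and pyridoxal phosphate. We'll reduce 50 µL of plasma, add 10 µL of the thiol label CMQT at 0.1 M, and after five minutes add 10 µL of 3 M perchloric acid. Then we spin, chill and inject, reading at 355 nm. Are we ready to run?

Look at the step we call precipitation. It removes protein, but leaves our analyte in acid with plenty of label, much as that fluorinated compound was left in its wet solvent. Might something new be forming? It is, and here the comparison has a twist that you couldn't guess. The crystallographer's new compound is a nuisance, while ours is the very derivative we measure. Inject immediately and we'll report that our donors have little or no HPPTCA.

So we need one change. HPPTCA takes up the leftover CMQT slowly, after the acid goes in, probably because acid frees its sulfur from the ring. Cysteine's peak scarcely alters, but this one climbs for about five hours, then stays put for at least forty-eight. Leave the acidified tubes, calibrators too, at room temperature for five hours. Keep them off the ice, and only then spin and inject.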